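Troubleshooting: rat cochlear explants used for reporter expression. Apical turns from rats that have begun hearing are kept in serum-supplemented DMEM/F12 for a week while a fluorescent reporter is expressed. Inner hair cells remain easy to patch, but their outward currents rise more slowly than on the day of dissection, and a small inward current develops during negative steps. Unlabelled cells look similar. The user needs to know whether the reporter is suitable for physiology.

Suspect the medium before blaming the reporter. Calcium near 1 mM closes most resting transducer channels and removes a depolarising current that sustains maturity. Post-hearing gerbil cells stay recordable for at least eight days under such conditions, but lose fast BK current by about day 5 and regain the immature rectifier I_K1, around 100 pA by day 8. Comparing labelled and unlabelled cells that have both regressed could hide a reporter effect.

1. Lower free calcium to about 40 µM with roughly 2.2 mM HEDTA, and verify it in your medium. This is the main remedy. Adding 40 mM potassium instead is less effective.
2. Keep explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum, and ampicillin.
3. Measure BK current near −25 mV, 0.7–1 ms after leaving −84 mV.
4. Subtract that early value from the current at about 160 ms to obtain the slow delayed rectifier, which persists after regression.
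5. Measure the mature KCNQ4 current at −124 mV as the peak minus the steady deactivating inward current.
6. Hyperpolarise from −64 mV to find I_K1, which activates where KCNQ4 current deactivates. Do not fit leak at very negative voltages, as this subtracts real I_K1.
7. Compare labelled cells with acute tissue and with reporter-free cultures of equal duration. Resting potential can stay normal despite regression, so judge by the currents.
8. To test the cause, add 50 µM d-tubocurarine to some low-calcium cultures. Blocking transduction should bring back the BK loss, with I_K1 evident by about day 4.

This guidance rests on small numbers of apical gerbil cells, so establish survival and timing in your rats. Loss of KCNQ4 current in explants remains unconfirmed.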